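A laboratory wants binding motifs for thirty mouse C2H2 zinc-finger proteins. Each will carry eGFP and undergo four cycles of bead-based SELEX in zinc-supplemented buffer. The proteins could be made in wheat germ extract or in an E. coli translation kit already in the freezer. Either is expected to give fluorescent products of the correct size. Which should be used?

The options are being treated as equal on appearance, although the goal is an activity. Things can stay visibly intact after losing a more demanding ability. Drug-treated Leishmania parasites, for instance, can remain fluorescent and exclude a death stain while most of their cultures never regrow. Here, fluorescence and size show that a protein exists, but leave open whether it can select DNA. Relying on them could fill the plate with handsome preparations that return nothing.

Choose wheat germ. With human zinc-finger arrays it delivers motifs a little over half the time, against roughly one in ten for bacterial translation and one in six even for human cell lysate. Nobody knows why, and for mouse proteins the advantage is only a reasonable suspicion. To settle it, make several matched constructs, including known binders, in both systems, select them in one batch, and count reproducible motifs.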